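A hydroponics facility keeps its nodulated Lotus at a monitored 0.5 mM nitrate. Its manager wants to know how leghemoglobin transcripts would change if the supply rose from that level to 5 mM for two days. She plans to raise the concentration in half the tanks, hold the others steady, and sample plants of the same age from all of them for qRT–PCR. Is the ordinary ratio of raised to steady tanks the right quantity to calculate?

A qRT–PCR reading arises from a transcript's abundance multiplied by the amount of sample that reaches the reaction and a constant for the assay. Dividing by stable reference genes removes the sample amount. What remains is kE, where k is the assay constant and E is the expression level.

Write E(steady) for expression in the unchanged tanks and E(raised) for expression after the increase. The measured ratio is then

R = kE(raised) ÷ kE(steady) = E(raised) ÷ E(steady).

Trouble arises when someone reads R as the whole effect of nitrate. With E(zero) standing for nitrate-free expression, that effect is

E(raised) ÷ E(zero) = R × [E(steady) ÷ E(zero)].

The bracketed term cannot be assumed to equal one. In Lotus nodules raised without nitrate, two days at 0.5 mM can already repress leghemoglobin transcripts. Whether continuous feeding does so is unsettled, and finding out would take nitrate-free plants of matching age.

The manager, however, is asking about a rise from 0.5 mM. Her target is E(raised) ÷ E(steady), which is R itself. E(zero) never enters it, and any repression in the steady tanks belongs to the starting condition she wants to describe.

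The ordinary procedure therefore follows. She should assign tanks at random, raise half to 5 mM for two days, and harvest both sets together, because Lb1 and Lb2 expression declines with nodule age. She should assay each leghemoglobin gene separately and divide its quantity by the geometric mean of two stable references, such as ubiquitin and eIF4A. Treating tanks as replicates, she then divides the raised group's mean by the steady group's mean. The percentage decrease is 100 × (1 − R).

She should keep the steady tanks as her control and report the result as low versus high nitrate.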